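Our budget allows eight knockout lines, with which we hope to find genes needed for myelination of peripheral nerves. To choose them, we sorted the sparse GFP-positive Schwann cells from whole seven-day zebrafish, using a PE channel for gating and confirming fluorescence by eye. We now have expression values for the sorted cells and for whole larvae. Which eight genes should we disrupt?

Sorted RNA is a mixture, since digestive cells can survive gating and visual inspection. For a gene expressed at level x in only one cell type, each sample reads that type's RNA share times x, plus background b. With sorted share s and reference share r, enrichment is (s·x + b)/(r·x + b). Only abundant transcripts approach s/r, so the top eight could be pancreatic enzymes.

Exclude blocks belonging to other organs, consider genes as deep as known Schwann-specific markers, and spend knockouts only on candidates that in situ hybridization places in Schwann cells.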